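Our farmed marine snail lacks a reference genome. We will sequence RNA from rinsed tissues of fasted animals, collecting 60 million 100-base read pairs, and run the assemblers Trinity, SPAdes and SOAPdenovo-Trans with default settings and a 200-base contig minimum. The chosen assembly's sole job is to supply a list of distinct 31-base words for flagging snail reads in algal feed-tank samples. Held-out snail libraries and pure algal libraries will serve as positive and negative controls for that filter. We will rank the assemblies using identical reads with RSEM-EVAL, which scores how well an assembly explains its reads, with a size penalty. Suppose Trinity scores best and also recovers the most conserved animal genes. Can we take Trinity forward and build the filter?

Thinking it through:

RSEM-EVAL rewards an assembly for explaining reads, so highly expressed transcripts dominate its score, and the winner need not contain the most distinct 31-base words. That would matter if you wanted a complete catalogue of snail sequence. But you want to flag reads, and abundant transcripts supply most of those too. A transcript contributing one read in a million costs you about that much sensitivity if it is missing. The score therefore suits the job, and your held-out libraries will measure sensitivity directly.

Trinity also tends to report many overlapping isoforms, and it sometimes joins transcripts wrongly. Duplicates vanish when you reduce contigs to distinct words, while a false junction adds at most 30 spurious ones. With roughly four billion billion possible words, these are very unlikely to match anything by chance.

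Marine snails can be highly polymorphic, which could undermine exact matching. Yet even at 2% divergence from the assembly, a given word survives with a probability of 0.98 to the power of 31, or about 53%. A 100-base read offers 70 overlapping words, and it takes at least three well-spaced differences to spoil them all. Most reads from other individuals should still match.

That leaves words that are not specific to the snail. Any algal RNA in your tissues could be assembled, RSEM-EVAL would reward its inclusion, and good recovery of animal genes would not expose it. Conserved ribosomal stretches and simple repeats could also be shared. However, fasting and rinsing reduce the carryover, and any such words that would flag an appreciable share of algal reads will show up in your pure algal libraries. The same exposure applies to all three assemblers, so it gives you no reason to prefer another.

Yes, take Trinity forward and build the filter as planned. I am confident that the ranking is a sound basis for this choice, and your controls already test the two kinds of error that matter.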